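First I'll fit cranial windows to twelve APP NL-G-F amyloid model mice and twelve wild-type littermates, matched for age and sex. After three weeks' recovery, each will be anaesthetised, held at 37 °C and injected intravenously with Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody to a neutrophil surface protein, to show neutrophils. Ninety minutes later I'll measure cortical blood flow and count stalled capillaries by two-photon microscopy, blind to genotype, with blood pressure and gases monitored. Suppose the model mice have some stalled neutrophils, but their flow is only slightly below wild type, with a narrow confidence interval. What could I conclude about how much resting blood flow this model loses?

The microscope records red cell movement and stalled segments in anaesthetised mice that have carried anti-Ly6G for ninety minutes. Treating this as the model's resting flow assumes that the preparation, including the label, leaves the genotype difference intact.

Window inflammation is an unlikely explanation for a small gap, given three weeks' recovery and identical surgery. Blinding and monitoring of temperature, pressure and gases address observer bias and systemic disturbance. Anaesthesia alters vascular tone and may affect the genotypes unequally, so the result applies to that state, but this is an ordinary limit on scope.

The antibody is more troubling. Anti-Ly6G can interfere with neutrophil adhesion and, at higher doses, releases capillary stalls and raises flow within minutes in amyloid mice, though results on this differ between labs. Although 0.1 mg/kg is a labelling dose, in a 30 g mouse it amounts to 3 µg, or about 20 picomoles of IgG. That is roughly ten trillion molecules for a few million circulating neutrophils, and around 10 nM in two millilitres of blood. Substantial binding is therefore expected, with ninety minutes available for altered adhesion or clearance. Wild types have few stalls to release, so giving both groups the antibody would not cancel its effect. It would preferentially improve flow in the model and narrow the gap. Seeing some stalled neutrophils does not exclude this, since the starting number is unknown, and a narrow confidence interval says nothing about a bias shared by all the model mice.

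The supportable conclusion is that the deficit is small in anaesthetised, antibody-treated animals. The untreated loss could be larger. Whether this dose masks much of it is uncertain, but the risk is credible enough to prevent a claim that the model loses little flow. Measure flow and stalls with dextran alone first, then inject the antibody and revisit the same vessels at ninety minutes. The genotype difference before injection should serve as the estimate of lost flow.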